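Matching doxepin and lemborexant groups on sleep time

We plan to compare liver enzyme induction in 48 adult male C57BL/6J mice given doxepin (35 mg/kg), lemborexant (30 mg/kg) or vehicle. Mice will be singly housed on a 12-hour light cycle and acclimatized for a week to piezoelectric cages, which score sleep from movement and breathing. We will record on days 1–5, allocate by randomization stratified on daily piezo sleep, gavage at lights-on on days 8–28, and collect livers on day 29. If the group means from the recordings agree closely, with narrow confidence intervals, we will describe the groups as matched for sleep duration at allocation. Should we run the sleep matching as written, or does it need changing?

Our piezo cages infer sleep from stillness and regular breathing, so we should think about when that inference could fail. Doxepin and lemborexant could alter movement or breathing, and a sedated but awake mouse might be scored as asleep. That would matter if we were claiming equal sleep under treatment. But our recordings end on day 5 and dosing starts on day 8, so every scored animal is undrugged, and our claim concerns only allocation.

The system can still mistake some quiet wakefulness for sleep in untreated mice. Here they share a strain, sex and housing arrangement, and assignment is randomized after measurement, so that error has no systematic route into one group. Differences in sensitivity between cages are covered by the same argument. EEG would add surgery and perioperative drugs to a liver enzyme study without materially improving the balance.

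We have also allowed a week for adjustment to the cages, and five full days should average out much of the daily variation. Stratifying 48 mice into three groups of sixteen ought to bring the means close together. That agreement is partly by construction, which is fine because we are describing the allocation, and narrow intervals tell the reader more than a nonsignificant test would.

Once dosing begins, the drugs may affect sleep differently, and gavage at lights-on will disturb the rest period. The vehicle group shares that disturbance, and neither effect can reach back and change whether the groups were comparable beforehand.

We should run the sleep matching as written. If the means agree closely with narrow confidence intervals, we can confidently describe the groups as matched for sleep duration at allocation.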